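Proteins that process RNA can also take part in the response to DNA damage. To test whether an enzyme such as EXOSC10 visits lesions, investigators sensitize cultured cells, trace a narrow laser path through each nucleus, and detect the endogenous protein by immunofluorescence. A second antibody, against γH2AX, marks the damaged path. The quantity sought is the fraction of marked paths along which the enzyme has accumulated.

That fraction is easily underestimated when the protein lives mainly in nucleoli. Their brightness overwhelms a faint track, and probably little protein is free to travel there.

For EXOSC10, the remedy is to redistribute the protein before making the damage. Incubate the cells for one hour in 40 nM actinomycin D (about 50 ng/mL), irradiate with the drug still present, and include fixation at 30 minutes. As ribosomal RNA synthesis declines, EXOSC10 spreads through the nucleoplasm and tracks become conspicuous. All conditions being compared need equivalent release.

Concentration is critical. The low dose acts preferentially on RNA polymerase I, whereas 8 µM also inhibits polymerase II and impairs recruitment. Ethynyl uridine labelling can verify that nucleoplasmic transcription persists.

Support for this approach is qualitative and comes from EXOSC10 in HeLa cells, so other proteins require a pilot with and without the drug. Examine unirradiated, treated cells for both redistribution and background γH2AX. Because the available protein pool has changed, track intensity and timing may differ from those in untreated cells.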